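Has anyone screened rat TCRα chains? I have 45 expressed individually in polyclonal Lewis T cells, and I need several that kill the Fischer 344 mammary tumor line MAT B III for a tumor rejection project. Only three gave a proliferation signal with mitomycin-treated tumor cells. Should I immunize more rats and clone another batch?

Revisit your existing chains first, because poor growth against a tumor does not rule out killing it. Stimulate all 45 with arrested Fischer 344 splenocytes and with tumor side by side, including Lewis stimulators as backgrounds. Shortlist every chain that significantly outgrows its backgrounds and control T cells in at least one assay. Then choose by direct cytotoxicity, requiring tumor death above controls and sparing of Lewis targets. Tumor-only screening may overlook about half the killers, though that rests on sparse mouse evidence. Check in rats by tabulating both screens against killing, including some nonresponders.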